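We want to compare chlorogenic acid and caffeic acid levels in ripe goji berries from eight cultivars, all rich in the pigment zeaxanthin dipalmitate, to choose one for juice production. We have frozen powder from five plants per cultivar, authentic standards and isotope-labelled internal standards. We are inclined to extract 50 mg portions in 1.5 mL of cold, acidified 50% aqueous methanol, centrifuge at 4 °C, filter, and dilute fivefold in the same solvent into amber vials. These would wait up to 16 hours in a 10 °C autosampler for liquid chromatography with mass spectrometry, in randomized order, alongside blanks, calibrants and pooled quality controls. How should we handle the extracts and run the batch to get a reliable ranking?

The zeaxanthin dipalmitate would be a concern if it dissolved during extraction and then came out of solution in the cold vials or accumulated on the column. However, it is a carotenoid carrying two long fatty acid chains and is practically insoluble in 50% methanol. It should stay with the pellet while the much more polar phenolic acids dissolve. You also clarify at 4 °C, dilute fivefold without changing the solvent and store at a warmer 10 °C, so whatever did dissolve moves further from saturation.

Chemical change during the wait could matter more, because hydrolysis of a little chlorogenic acid could noticeably inflate a small caffeic acid pool. But hydrolysis, migration of the caffeoyl group and catechol oxidation are mainly problems of warm, neutral or alkaline solutions. Yours are cold and acidic, the acid and methanol suppress the berry's polyphenol oxidase, and amber glass limits light-driven isomerization. I would expect little change over 16 hours. Any drift would show in the pooled controls, and randomization keeps it from lining up with cultivar.

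Sugars will be extracted, and they could suppress ionization differently among cultivars. Your 50 mg in 1.5 mL becomes about 6.7 mg of berry per mL after dilution, which is a modest load. Sugars elute well ahead of these acids on a reversed-phase column, and the labelled standards experience essentially the same remaining suppression as their analytes, so it largely cancels in the ratio.

That leaves variation between plants. With five per cultivar, the standard error of each mean is about 45% of the plant-to-plant standard deviation. This should separate substantially different cultivars, while those too close to distinguish can reasonably be treated as tied when choosing one for juice.

I am confident that none of these risks calls for a change. Extract, dilute and hold the samples as you describe, and go ahead with the randomized batch, including your blanks, calibrants and pooled controls.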